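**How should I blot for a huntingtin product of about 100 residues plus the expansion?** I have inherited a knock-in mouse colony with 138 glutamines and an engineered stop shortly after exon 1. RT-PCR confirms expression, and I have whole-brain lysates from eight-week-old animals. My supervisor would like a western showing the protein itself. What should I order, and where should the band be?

Most people would order 1C2 because the repeat is so long, but it can miss this fragment at knock-in abundance. Buy mEM48, which recognizes the soluble protein as well as aggregates, and try 1:50 first. Order nitrocellulose too, as the fragment can be lost with PVDF.

Your band should sit around 50 kDa on a Tris-glycine gradient, as it can for considerably longer alleles. Tris-acetate can shift it toward 100 kDa, so run repeat-matched exon 1 lysate beside wild type. Not every laboratory finds the same, so test both antibodies and membranes yourself.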